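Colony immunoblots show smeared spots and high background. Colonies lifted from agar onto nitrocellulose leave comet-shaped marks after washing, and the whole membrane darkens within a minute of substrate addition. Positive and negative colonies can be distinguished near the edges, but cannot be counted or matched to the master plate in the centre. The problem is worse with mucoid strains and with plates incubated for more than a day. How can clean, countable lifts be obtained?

The likeliest cause is too much colony material on the membrane. Loose cells and slime streak during washing and trap antibody, which explains why old and mucoid plates are worse. Lift younger colonies and remove the debris before blocking.

1. Plate about 100 to 200 colonies per 90 mm plate on well-dried agar and lift at 0.5 to 1 mm diameter. Reduce the sugar for mucoid strains if antigen expression allows.
2. Chill the plate for 30 minutes, lay on dry nitrocellulose for 30 to 60 seconds, and mark both with three asymmetric needle holes. Peel without sliding and reincubate the master for a few hours.
3. Air-dry for 30 minutes to fix the antigen. Wash three times in plenty of TBS with 0.05% Tween 20, gently wiping off any remaining debris with wet tissue.
4. Block for an hour in 5% skimmed milk, or 3% BSA for lectins or biotin detection, using one membrane per dish.
5. Incubate with each antibody for an hour, washing four times for five minutes after each. Stop development as soon as the positive control is clear.

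Excess antibody is the next suspect, since the whole membrane darkens so quickly. Try the primary fivefold more dilute and the conjugate at 1:10,000. Bacterial enzymes may also react with the substrate. For HRP detection, quench with 0.3 to 3% hydrogen peroxide for 10 minutes before blocking, checking that the epitope survives. For alkaline phosphatase, switching to HRP is simplest.

To separate these causes, cut one lift into three and give the pieces substrate only, conjugate plus substrate, or the full procedure. Colour on the first means endogenous enzyme, on the second nonspecific conjugate binding, and background only on the third implicates the primary or spreading antigen.

If mucoid strains still smear, patch colonies onto a grid and spot 1 to 2 µl of washed cells from each, alongside known positives and negatives.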